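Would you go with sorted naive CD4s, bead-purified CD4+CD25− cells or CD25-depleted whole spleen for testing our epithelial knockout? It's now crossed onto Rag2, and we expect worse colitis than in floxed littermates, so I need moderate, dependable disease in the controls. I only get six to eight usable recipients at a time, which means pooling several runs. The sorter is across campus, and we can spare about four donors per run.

I'd use bead-purified CD4+CD25− cells. They usually give dependable, somewhat milder colitis than sorted naive cells, leaving room for the knockout to be worse, and a bench preparation is easier to repeat across runs.

Enrich CD4 cells by negative selection from spleens and lymph nodes, then deplete CD25. Expect roughly 4 to 6 million cells per donor, so two donors should cover a run. Start with 5 × 10^5 viable cells intraperitoneally from sex-matched donors, checking for at least 90% CD4 purity and under 1% CD25+ cells. Stain for Foxp3 too, since residual Tregs can explain a weak run.

Put both genotypes in every run, cohouse the littermates, and include run as a block in the analysis. Weigh twice weekly, more often once loss starts, and use blinded histology at a fixed endpoint, typically six to eight weeks. Let the first run set that endpoint, because knockouts may reach humane limits early. Fecal lipocalin-2 helps track onset.

If controls stay too mild, switch to 4 × 10^5 sorted CD4+CD25−CD45RBhigh cells, or a naive CD4 bead kit to avoid the trip. I'd skip depleted whole spleen, because the accompanying CD8 and B cells complicate interpretation, and at high T cell doses the B cells can help rebuild enough Tregs to prevent colitis.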